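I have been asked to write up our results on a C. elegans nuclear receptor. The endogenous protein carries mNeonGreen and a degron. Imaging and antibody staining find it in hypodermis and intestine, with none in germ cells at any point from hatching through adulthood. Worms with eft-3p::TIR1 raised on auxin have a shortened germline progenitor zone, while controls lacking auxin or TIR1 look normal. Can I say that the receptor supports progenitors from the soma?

My first move would be to read the eft-3p phenotype as somatic. That can mislead when the target is also in germ cells, since this driver can degrade it there. Labs report mixed results on this, so anyone with such a target should measure its germline level and compare germline-only with single-tissue somatic depletion. Our receptor, however, is absent from germ cells throughout treatment, leaving nothing there to degrade. The ordinary reading holds. I will report that the receptor supports progenitors non-autonomously and include the expression images alongside the zone measurements.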